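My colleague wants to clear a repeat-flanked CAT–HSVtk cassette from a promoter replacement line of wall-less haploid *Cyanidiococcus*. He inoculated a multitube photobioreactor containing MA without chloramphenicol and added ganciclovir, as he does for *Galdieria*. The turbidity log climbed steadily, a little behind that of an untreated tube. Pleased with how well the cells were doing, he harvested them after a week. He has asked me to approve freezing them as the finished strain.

This harvest should not be banked as finished, because most of it probably still carries the cassette. Excision is rare, so effective selection should kill nearly the whole population before anything grows back. A trace that closely follows the untreated tube shows that this never happened.

The fault lies in the drug. Although ganciclovir is effective in *Galdieria*, it is only a weak inhibitor of *Cyanidiococcus* expressing CAT–HSVtk, for reasons not yet known. He should repeat the run with 5-fluoro-2′-deoxyuridine (5-FdU). The kinase phosphorylates this compound to 5-FdUMP, which shuts down thymidylate synthase and kills the cell. The bottle may say floxuridine, but it should not say 5-fluorouracil or 5-fluoroorotic acid.

He needs four tubes of chloramphenicol-free MA, two for the edited line and two for wild type. One of each pair receives 10 µg/mL 5-FdU, which is 50 µL of a 10 mg/mL stock per 50 mL. Experience with that concentration is limited to one haploid background, so he should also run both strains at half and double the dose.

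After seven days, he should examine samples and keep the condition in which the edited line is mostly dead while wild type survives. If he sees nothing more than slowing at any concentration, the next thing to try is another HSVtk substrate, since the marker may still be usable.

He must then leave the seemingly dead tube running. Recombinants should become evident about three weeks after inoculation, so the reactor needs to be booked for at least that long.

From that regrowth he should isolate clones and run PCR both across the insertion site and within the cassette. He should also show that they have regained chloramphenicol sensitivity, as a broken kinase gene permits survival without excision. I would approve freezing a clone that meets all three checks.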